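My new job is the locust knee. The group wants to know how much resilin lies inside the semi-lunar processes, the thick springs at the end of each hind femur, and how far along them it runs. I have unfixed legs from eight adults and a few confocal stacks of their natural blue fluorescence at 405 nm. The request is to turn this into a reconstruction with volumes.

The first thing I need is a signal that distinguishes the materials. Chitinous cuticle glows blue under 405 nm light, while resilin is best excited near 320 nm. Thresholding these stacks would probably put cuticle into my resilin total. Acridine Orange provides the missing contrast in froghoppers and planthoppers, but it isn't specific to resilin, and the support is visual agreement with established markers. I'll have to validate it in locusts as I go.

1. I'll loosen muscle with hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, sonicating towards the end. A spare knee will show whether locust resilin tolerates this. Proteinase K and collagenase are out because they digest resilin.
2. Before adding dye, I'll take wide-field ultraviolet photographs through a DAPI set (excitation 352–402 nm, emission 414–477 nm).
3. The pieces will sit overnight in 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100, with one left unstained. I'll skip Calcofluor White, whose emission overlaps resilin's.
4. I'll dehydrate in ethanol and clear in methyl salicylate, checking dye retention on one piece.
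5. Resilin gets the 488 nm line with detection at 520–580 nm, and cuticle gets 405 nm with detection at 410–465 nm. The unstained piece tells me what offset suppresses cuticle in the dye channel.
6. I'll take 2 µm steps with the 10×/0.45 air lens and multiply that spacing by about 1.54. Otherwise I'd lose about a third of the volume.
7. I'll segment stained resilin, assign the other blue material to cuticle, multiply counts by the corrected voxel volume and repeat at neighbouring thresholds.

For buried layers, I'll cut 300 µm vibratome sections in 8% agarose at the slowest advance, mounting them in 50% glycerol with 50 mM Tris, pH 8.4. If the dye and ultraviolet patterns disagree, I can't report the stained volume as resilin.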